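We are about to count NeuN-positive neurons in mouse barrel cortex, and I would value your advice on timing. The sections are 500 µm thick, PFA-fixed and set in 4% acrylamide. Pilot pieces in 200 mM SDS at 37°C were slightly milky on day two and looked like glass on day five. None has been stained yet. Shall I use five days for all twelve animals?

Use two days as your default. NeuN labeling generally improves from day one to day two, then loses depth by day three, likely as epitopes deteriorate. Your glassy pieces could leave interior neurons uncounted.

Experience differs among groups, so first give spare sections from three mice one, two or three days of SDS. Stain for 18 hours and collect complete stacks at matching settings. Subtract mean background from mean NeuN intensity plane by plane, and find where the result drops to half its peak. Commit to whichever time gives the deepest labeling that remains bright.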